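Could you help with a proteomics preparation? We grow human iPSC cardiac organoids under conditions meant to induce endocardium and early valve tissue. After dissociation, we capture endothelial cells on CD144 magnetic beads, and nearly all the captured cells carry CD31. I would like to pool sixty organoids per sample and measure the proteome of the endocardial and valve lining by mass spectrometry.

CD144 capture is the customary preparation, but it also pulls down vascular endothelium, whose proteins would blend into your lining proteome. Take the dissociated cells to a fluorescence sorter instead. Gate viable CD144+ singlets, reject the CLDN5+ vascular cells, and lyse the LEPR+ CLDN5− cells, which represent endocardium including valve. Check that your CLDN5 antibody stains intact vascular cells. NPR3 beads are no shortcut, because they would select chamber lining and leave valve cells behind. The gate has limited validation, so try one organoid pool first and check both fractions by qPCR.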